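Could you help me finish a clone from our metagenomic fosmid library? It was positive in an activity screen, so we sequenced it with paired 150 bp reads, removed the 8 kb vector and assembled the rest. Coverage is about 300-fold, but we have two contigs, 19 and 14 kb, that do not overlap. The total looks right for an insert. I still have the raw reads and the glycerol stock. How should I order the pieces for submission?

First establish whether they belong together. Ligation can produce a circle containing two unrelated inserts separated by two complete vector copies. Short reads collapse those copies, and vector removal leaves what looks like a gap. Your construct would be 41 kb with one backbone or 49 kb with two, and lambda packages roughly 38 to 52 kb.

1. Restreak the stock and work from one colony to exclude mixed clones.
2. In reads that retain vector, count the contig ends adjoining it. Two suggest one insert, and four suggest two. This clue follows from geometry but has not been validated.
3. Obtain long reads, which provide the decisive evidence. Assemble the circle with vector retained, requiring reads that cross each whole backbone into unique sequence on both sides.
4. Digest with an enzyme that cuts once per backbone and nowhere else. Expect one fragment for an ordinary clone, or two totaling about 49 kb.

Join the contigs only if sequence connects them without intervening vector. Otherwise, submit them separately, with their source linkage described as unknown.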